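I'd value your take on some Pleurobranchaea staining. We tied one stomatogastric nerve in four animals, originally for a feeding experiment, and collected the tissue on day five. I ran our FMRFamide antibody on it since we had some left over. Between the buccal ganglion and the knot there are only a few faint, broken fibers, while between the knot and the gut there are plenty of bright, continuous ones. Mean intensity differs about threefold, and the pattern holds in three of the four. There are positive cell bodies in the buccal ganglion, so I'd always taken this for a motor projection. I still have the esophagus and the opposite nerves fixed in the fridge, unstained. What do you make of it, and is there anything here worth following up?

My best bet is that most of those fibers come from neurons in the gut wall and run toward the buccal ganglion. Peptide is made in the cell body, so after ligation it persists or accumulates on that side, while the disconnected stretch can empty and fragment. Your bright, intact fibers are on the gut side. That's worth following up, as it could be a sensory or enteric feedback pathway. The positive buccal cells may project elsewhere or contribute only a few fibers.

The main alternative is that these are outgoing axons whose isolated ends survived and retained peptide, as molluscan axons can, while the ganglion side was damaged or depleted. However, a healthy outgoing projection should keep its staining on the ganglion side of the knot.

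I'd work through it in this order:

- Stain the esophagus as an opened, flat whole mount, including the nerve entry. Positive cell bodies sending axons into the nerve would strongly support a peripheral source. If there are none, they could lie farther down the gut.
- Stain the opposite nerves in the same run. Even staining along their length would show that your asymmetry comes from the tie. Include a known positive and a no-primary piece of gut, which can autofluoresce.
- Reexamine the ligated nerves for swollen, bright endings against the knot, which should be mainly on the gut side if present. Buildup may not appear, so their absence wouldn't count against a gut source. Check the fourth animal for a loose tie or fibers passing through.
- If that holds up, backfill a fresh nerve toward the gut with neurobiotin, for one to two days in the cold, and stain for FMRFamide. Double-labeled cells would identify the source. Fill the other stump toward the ganglion to test for a buccal contribution.

If the fills fail, two ties with collection at 24 to 48 hours may show transport direction with less degeneration, but unchanged staining that early would be inconclusive, so keep some animals to day five. Call the staining FMRFamide-like, since these antibodies recognize related peptides, and hold off on calling the cells sensory until you have recordings.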